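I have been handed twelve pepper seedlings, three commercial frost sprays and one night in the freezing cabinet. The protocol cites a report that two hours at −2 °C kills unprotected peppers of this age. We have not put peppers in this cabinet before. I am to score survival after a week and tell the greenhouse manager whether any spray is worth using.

The customary layout would spray nearly everything, leave one plant bare and credit the sprays with whatever lives. But that report might rest on one seedling. If half of ours can survive unaided, even water would look protective.

I will check how many bare plants it tested under comparable conditions. With n deaths out of n, survival could still reach 1 − 0.05^(1/n), the one-sided 95% limit, which is 63% for three plants. Going a degree colder would settle nothing.

So I must expect living controls. I will drop two sprays and randomize six plants to the remaining one and six to no spray. Even that detects only a huge benefit. Should all six sprayed plants and three controls live, a one-sided Fisher's exact test would give 0.09. Telling 90% survival from 50% would take about 26 plants per group, and the manager should hear that now.

I will also score stem browning in both groups, because green leaves can hide injury. My verdict will rest on the controls frozen that same night.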